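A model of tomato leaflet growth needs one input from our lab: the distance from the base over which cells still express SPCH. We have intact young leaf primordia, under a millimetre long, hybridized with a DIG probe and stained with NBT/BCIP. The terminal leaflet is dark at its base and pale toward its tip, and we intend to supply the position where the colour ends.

Consider how that position arises. Let expressing cell i lie at distance x(i) along a leaflet of length L. The true limit is B = max x(i)/L over all expressing cells. The measured limit, b, is the same maximum taken only over detected cells. With specific staining, b ≤ B.

Crowded expressing cells produce an obvious patch, whereas a solitary cell may leave too little precipitate to notice. Yet solitary cells beyond the patch are exactly those that set B. Missing them shortens the domain and any overlap with MUTE, and averaging more leaflets simply repeats the error.

Detection must therefore improve. On new samples, detect the DIG probe through peroxidase-linked antibodies and fluorescent tyramide, keeping sense controls blank. Outline cells with 1% Calcofluor White in ClearSee for two days. Take confocal stacks through to the tip, locate epidermal cells containing clustered dots, and recompute the maximum.

This argument gives only the direction of the error. Direct evidence is slight, and the gap in tomato could be zero, so measure it before supplying the number.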